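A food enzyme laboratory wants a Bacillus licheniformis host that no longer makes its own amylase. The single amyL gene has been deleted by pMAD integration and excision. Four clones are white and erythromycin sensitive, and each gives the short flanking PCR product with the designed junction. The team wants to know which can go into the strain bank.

Work out what produces each observation. Color and resistance come from vector genes, so their loss reports on those genes. The flanking product comes from the native locus, so its sequence describes that site. A cell that had gained amyL elsewhere during construction would give identical results and might still make amylase. The deciding test must therefore recognize the gene wherever it lies.

That requires two primers wholly inside the deleted sequence, clear of the homology arms, retained coding ends and stretches shared with paralogs. Run them on each colony-purified candidate. Because success is a blank lane, require a band from the parent, none from water, and amplification of an unrelated locus from each candidate's DNA.

Bank clones that lack the internal product, lack vector backbone by PCR, and show the deletion with primers outside the arms. Restreak positives, retest fresh DNA, and discard those that stay positive.

Displaced copies are known from a brief observation in Bacillus subtilis, and B. licheniformis may behave differently. This inexpensive reaction checks the clones at hand.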